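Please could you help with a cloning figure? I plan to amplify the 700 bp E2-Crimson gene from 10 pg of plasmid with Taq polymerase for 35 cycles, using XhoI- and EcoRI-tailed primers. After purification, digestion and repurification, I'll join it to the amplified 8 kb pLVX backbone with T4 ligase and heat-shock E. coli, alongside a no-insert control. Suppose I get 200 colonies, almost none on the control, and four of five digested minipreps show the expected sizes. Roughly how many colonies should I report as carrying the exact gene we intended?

You can't report an exact-sequence count yet. Roughly 160 colonies should have an insert of the right size, but perhaps only 40 to 120 will carry an error-free gene.

The 160 comes from four-fifths of 200, and is itself loose with only five minipreps. A digest cannot see point mutations, and Taq has no proofreading. Going from 10 pg of plasmid to around a microgram of product takes roughly 20 doublings before the reaction plateaus. At roughly 2 to 10 errors per 100,000 bases per doubling, a 700 bp gene accumulates an average of 0.3 to 1.4 mutations. That leaves about a quarter to three-quarters of copies perfect. Fluorescence won't settle it either, since many mutants still glow.

Label the figure "about 200 colonies; 4/5 correct by digest", and sequence several clones before calling any exact. Better still, use a proofreading polymerase for both fragments and sequence the whole plasmid, as the 8 kb backbone is also being amplified.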